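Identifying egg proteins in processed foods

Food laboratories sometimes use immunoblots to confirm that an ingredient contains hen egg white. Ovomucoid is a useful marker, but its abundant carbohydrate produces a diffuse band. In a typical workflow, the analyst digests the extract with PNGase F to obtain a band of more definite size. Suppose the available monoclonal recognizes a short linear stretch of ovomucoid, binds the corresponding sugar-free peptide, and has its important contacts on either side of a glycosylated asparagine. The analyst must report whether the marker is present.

With this antibody, an empty lane after digestion cannot justify a negative report. PNGase F replaces the sugar-bearing asparagine with aspartate, so a step meant to tidy the band also puts a negative charge in the middle of the binding site. Recognition may vanish although the antibody requires no carbohydrate and its important contacts are all still there.

First take purified ovomucoid through the procedure, with and without enzyme. Stain one gel for total protein, including a lane of enzyme alone, since its band near 35 kDa can mislead. Probe duplicate blots with the monoclonal and a polyclonal antiserum. If stain and antiserum reveal the digested protein but the monoclonal does not, test foods with the antiserum or leave the extracts undigested. EndoH spares the asparagine and may retain the signal, but it will not remove complex glycans.

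Such failures are not widely documented, and the role of the charge remains a hypothesis. The digested positive control shows whether a particular antibody is affected, so include it in every batch.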